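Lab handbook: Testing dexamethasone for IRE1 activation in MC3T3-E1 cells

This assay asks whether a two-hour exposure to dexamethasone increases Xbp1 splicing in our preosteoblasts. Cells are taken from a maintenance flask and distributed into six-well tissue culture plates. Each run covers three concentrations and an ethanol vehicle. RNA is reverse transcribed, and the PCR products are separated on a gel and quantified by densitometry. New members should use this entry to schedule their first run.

Most people would first try plating in the morning, dosing four hours later and lysing two hours after that. This puts the harvest at the height of a response to passaging itself. Untreated MC3T3-E1 cells splice Xbp1 substantially as they attach and spread, with a maximum near 6 hours and a return to baseline by 24. A vehicle well displays this background but cannot remove it, and subtraction may fail as splicing saturates.

1. Plate at least 24 hours before adding dexamethasone. This step matters most, because a raised baseline could conceal a weak response. Detaching with EDTA is no substitute, as it gives similar splicing. Plastic without tissue culture treatment only cuts it by about half.
2. Choose a density that remains subconfluent until lysis. Allow for roughly one doubling per day.
3. Use one surface and one plating time for all conditions, and write both down. Each influences the background, and cells look attached long before they have recovered.
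4. Give one well 2 mM DTT for 6 hours, also starting after recovery. This shows that the assay can detect induction.
5. Lyse drug and vehicle wells together, so that they share the same history.
6. Amplify across the 26-nucleotide intron and divide the spliced intensity by the sum of spliced and unspliced intensities. Report the vehicle fraction beside each fold change, since a ratio alone hides a high baseline.
7. Compare the vehicle with a subconfluent culture left alone for about 48 hours. If the vehicle shows more splicing, extend the wait.
8. Before changing line or surface, or shortening the wait, sample untreated cells at 3, 6, 9 and 24 hours and at the proposed dosing time, in three independent experiments. Dose only after splicing has settled to the undisturbed level. Recovery between 9 and 24 hours is unmapped, and a low early value may precede the peak.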